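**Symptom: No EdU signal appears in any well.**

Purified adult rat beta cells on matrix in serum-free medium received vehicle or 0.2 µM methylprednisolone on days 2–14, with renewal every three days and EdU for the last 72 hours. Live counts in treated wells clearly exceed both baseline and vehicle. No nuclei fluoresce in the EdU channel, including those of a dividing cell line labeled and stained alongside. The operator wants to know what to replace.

**Action:** Glucocorticoid assays in these cells can read negative when the first dose is delayed until about day 6, because responsiveness can fade while viability stays high. This culture was dosed from day 2 and expanded, so that explanation does not apply. Troubleshoot detection as usual, as the blank cell line suggests. Prepare fresh click reaction mix, especially the reducing agent, confirm the imaging channel, and restain the cell line. If it stays blank, replace the EdU stock and label fresh cells. Keep the existing treatment schedule.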